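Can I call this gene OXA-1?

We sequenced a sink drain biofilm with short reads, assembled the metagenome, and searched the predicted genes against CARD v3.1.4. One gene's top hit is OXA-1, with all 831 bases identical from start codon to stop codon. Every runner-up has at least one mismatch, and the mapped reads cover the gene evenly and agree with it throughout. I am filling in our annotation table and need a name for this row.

Most people would take the top hit, and here you should. That habit fails when reads match partial database entries. In your release, OXA-33 and OXA-140 are truncated duplicates of OXA-4, so hits to them need tracing to that allele and confirming by assembly. You already have a complete assembled gene that matches a full-length reference, differs from the alternatives, and is supported by the reads. The name rests on the sequence itself, and nothing needs merging. Enter it as OXA-1.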